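Dear student,

A fish breeder would naturally assume that sole semen can sit in a syringe for a few minutes while its volume is read. Yet motility suffers, probably because traces of urine activate the sperm early. The answer is to draw the semen straight into storage solution. Collecting a sample does not suspend its activity, so much depends on how soon it is stabilised. That brings me to your proposal.

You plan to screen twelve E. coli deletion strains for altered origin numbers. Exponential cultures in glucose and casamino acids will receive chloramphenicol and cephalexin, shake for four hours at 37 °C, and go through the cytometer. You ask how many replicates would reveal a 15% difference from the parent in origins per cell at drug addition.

Your samples also stay active between collection and reading, and whatever is not promptly stopped will carry them away from their original state. Your flask is the breeder's syringe, and the unwanted activity is origin firing. Chloramphenicol halts translation almost at once, but initiation can outlast it, probably helped by continued transcription. A cell with four origins then finishes with eight chromosomes. If your strains differ in this tendency, you could report a false hit, however many replicates you ran.

You cannot drop the wait, because forks must finish, so you need a faster arrest. Use rifampicin at 300 µg/ml with cephalexin at 36 µg/ml for four hours. Chloramphenicol counts can be about a quarter higher, even with clean peaks, and should be read as upper bounds. Other laboratories' results are mixed, so split a parent culture between the two drugs, each with cephalexin, and compare the means. Then choose your replicate number from the variation among independent cultures treated with rifampicin.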